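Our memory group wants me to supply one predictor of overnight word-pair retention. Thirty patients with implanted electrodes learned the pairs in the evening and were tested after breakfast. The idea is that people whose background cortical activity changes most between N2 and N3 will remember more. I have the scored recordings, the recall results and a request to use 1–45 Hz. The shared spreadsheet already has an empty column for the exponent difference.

What catches my eye is that these are intracranial spectra over a band wide enough to contain a bend. Once I model that bend, the exponent should be almost identical in N2 and N3, and in REM too. The requested difference could be mostly fitting noise, and its failure to predict recall would tell us little.

The familiar rankings do not rescue it. N3 has the steepest broadband line largely because its spectrum starts falling earlier, and REM's often steeper 30–45 Hz line does not predict the modelled exponent either. The stage change lies in knee frequency, so I will build the predictor from that.

1. Before opening the recall scores, I will define it as log knee frequency in N2 minus that in N3, taking each patient's median across contacts. I expect mostly positive values.
2. I will make Welch spectra from 15-second windows and inspect their log-log shape.
3. I will fit log10 P = b − log10(k + f^χ), permitting eight peaks at most, each 1–12 Hz wide, and repeat with k fixed at zero.
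4. For each stage I will compare BIC = N·ln(MSE) + p·ln(N), preferring the lower value. N is the bin count, and p is three per peak plus two for the line or three for the knee model. Both could have excellent R², since extra peaks can disguise curvature.
5. I will calculate knees as k^(1/χ), flag any outside 1–45 Hz, and fit a line from 1 Hz to each knee to see whether the supposed plateau changes by stage.
6. I will regress retention on the predictor and report both exponents alongside it.

The stage pattern is not firmly established, so I will also test χ for equivalence within a margin chosen in advance. Whether the knee shift relates to memory remains our open question.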